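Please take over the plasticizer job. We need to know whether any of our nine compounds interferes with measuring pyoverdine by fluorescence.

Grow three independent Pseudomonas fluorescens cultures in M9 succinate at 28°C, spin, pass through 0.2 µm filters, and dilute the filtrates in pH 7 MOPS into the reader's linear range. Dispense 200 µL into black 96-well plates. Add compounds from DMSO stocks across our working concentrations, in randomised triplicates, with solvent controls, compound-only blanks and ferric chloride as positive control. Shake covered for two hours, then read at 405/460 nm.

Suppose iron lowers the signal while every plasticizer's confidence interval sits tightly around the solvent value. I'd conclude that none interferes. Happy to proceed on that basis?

A flat result is informative provided the assay could have revealed interference. A plasticizer might absorb excitation or emission light, fluoresce, scatter light as droplets, or quench pyoverdine directly. Adding it to existing pyoverdine tests all these routes, and dilution into the linear range prevents saturation from hiding a change. Compound fluorescence could conceivably offset quenching, but the compound-only blanks would expose that, and exact compensation across several concentrations is unlikely.

The treated and reference wells are also well matched. Solvent controls account for DMSO, MOPS limits pH shifts that would alter fluorescence, and covering limits evaporation. Filtration removes the cells, so altered growth or pyoverdine production cannot disguise an optical effect. Trace iron might already have quenched some pigment, but a clear fall with ferric chloride shows that responsive pyoverdine remains. Iron need not act by the same mechanism as a plasticizer to demonstrate that signal loss is detectable.

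Hydrophobic plasticizers may dissolve incompletely or adsorb to the plate, leaving less in solution than was added. That would undermine a claim that the molecules can never interact with pyoverdine. The question here, however, is whether adding them at the working concentrations disturbs a plate reading, and limited solubility is part of those conditions. Two hours of shaking should be ample for optical effects and ordinary binding to appear. Background leaching from plasticware is also unlikely to conceal an effect, since it would have to saturate that effect before any compound was added.

None of these concerns warrants a change, so go ahead as planned. With iron lowering the signal, unremarkable blanks and tight intervals around the solvent value in all three filtrates, it is reasonable to conclude with fairly high confidence that the nine compounds pose little risk of meaningful interference at the tested concentrations under these assay conditions.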